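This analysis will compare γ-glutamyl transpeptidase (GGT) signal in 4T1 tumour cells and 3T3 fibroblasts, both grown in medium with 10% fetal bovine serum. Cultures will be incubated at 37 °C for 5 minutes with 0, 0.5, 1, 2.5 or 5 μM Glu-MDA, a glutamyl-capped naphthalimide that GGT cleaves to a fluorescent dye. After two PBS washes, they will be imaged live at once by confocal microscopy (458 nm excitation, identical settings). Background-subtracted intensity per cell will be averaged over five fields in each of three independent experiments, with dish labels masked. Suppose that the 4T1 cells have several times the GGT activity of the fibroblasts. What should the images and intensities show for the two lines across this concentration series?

Glu-MDA fluoresces weakly while its glutamyl cap is in place. GGT on the cell surface removes the cap, releasing a bright naphthalimide that is small enough to enter the cell. In a short, fixed incubation, the dye accumulated therefore depends on both enzyme activity and probe concentration. Micromolar probe is unlikely to saturate the enzyme fully, so adding more should give more signal.

Reading intensity as enzyme activity assumes that the probe has not injured the cells, since damaged membranes could alter dye uptake and retention. For that to distort the comparison, the probe or its products would have to cause substantial damage within minutes at 5 μM or less. That is very unlikely. These are ordinary imaging doses, only a fraction of the probe will be cleaved, and the structure does not suggest a rapid membrane-disrupting agent. Any slower effect on growth or survival would take hours to develop, long after the images have been collected. The signal will therefore be read as coming from healthy cells.

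At 0 μM, both lines should show only faint autofluorescence, with corrected intensities near zero. The 4T1 cells should brighten progressively from 0.5 to 5 μM, roughly in proportion to concentration at first and possibly less steeply at the top. The fibroblasts should follow a much shallower curve, remaining dim but probably detectable at the higher doses. The lines may be hard to separate at 0.5 μM, where both are nearest background, and the contrast should be clearest at 2.5 and 5 μM.

Taking each independent experiment as one replicate, we expect 4T1 intensity to be several times that of 3T3 wherever both are measurable. The ratio need not match the activity ratio exactly, because cell size and dye retention also contribute, but a consistently steeper 4T1 curve will be read as higher GGT activity.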